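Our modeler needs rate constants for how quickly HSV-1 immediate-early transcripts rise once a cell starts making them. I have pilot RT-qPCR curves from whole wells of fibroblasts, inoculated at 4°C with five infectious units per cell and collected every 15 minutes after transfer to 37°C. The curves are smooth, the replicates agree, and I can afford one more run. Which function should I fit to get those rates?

Spend that run before fitting anything. Your slopes blend each cell's rise with staggered starting times, making induction look too gradual. Cold inoculation cannot prevent this, because much of the stagger apparently follows nuclear entry.

Repeat the binding at about 20 units per cell and, most importantly, switch promptly to a steady 39°C, with parallel heated mocks. Confirm tighter onset by single-cell staining of a native gene product at both temperatures, as the evidence is mostly from a heat-responsive Vero reporter. Give your modeler the remaining spread, and label the rates with this dose and temperature.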